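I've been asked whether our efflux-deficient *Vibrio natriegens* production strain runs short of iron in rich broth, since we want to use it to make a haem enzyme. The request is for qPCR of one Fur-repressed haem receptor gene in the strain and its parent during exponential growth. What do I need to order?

I need more primers. In RND-deficient *V. cholerae*, CpxR raises *hutA* without clear changes in other Fur targets, possibly through retained siderophore stripping iron from respiratory proteins. My species might do likewise. An iron rescue won't discriminate, since iron also silences Cpx in that mutant. I'll measure four Fur targets plus *cpxP*, with dipyridyl as a positive control, then test any elevated gene in parent, mutant and a *cpxR* deletion of each. If several rise together, I'll pursue iron limitation. If one rises alone and needs *cpxR*, I'll drop it as my readout.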